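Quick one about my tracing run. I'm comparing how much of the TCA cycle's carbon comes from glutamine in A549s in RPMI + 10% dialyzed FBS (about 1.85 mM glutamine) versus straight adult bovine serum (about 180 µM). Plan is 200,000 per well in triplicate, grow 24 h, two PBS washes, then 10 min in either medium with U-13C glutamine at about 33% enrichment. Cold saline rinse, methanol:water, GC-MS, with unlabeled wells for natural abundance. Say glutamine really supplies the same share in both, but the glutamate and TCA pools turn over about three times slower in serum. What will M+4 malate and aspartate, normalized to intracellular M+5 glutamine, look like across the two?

Let's draw the path: labeled glutamine enters the cell, passes through glutamate and alpha-ketoglutarate, and eventually appears as M+4 malate and aspartate. Dividing by M+5 glutamine tells us about its share of the carbon only once those downstream pools have approached their labeling plateau.

Can we get there in 10 minutes? Intracellular glutamine can label within minutes, but glutamate is a large pool, and it and the TCA intermediates generally need tens of minutes to hours. For the slowdown not to matter, even the serum cells would need a labeling half-time of roughly two or three minutes, which is implausible here.

For a rough illustration, let's give a single pool a turnover time of 30 minutes in RPMI and 90 in serum. At 10 minutes, we reach about 28% and 11% of the same plateau, nearly a threefold gap with no difference in glutamine's share. Putting several slower pools in series can widen that gap further.

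Does the normalization rescue us? It corrects for precursor enrichment, including the 33% tracer fraction, but leaves the lag downstream of glutamine untouched. And with only a third of the glutamine labeled, raw M+4 in serum could be around a percent or less, making the ratio noisy as well.

So we should expect normalized M+4 malate and aspartate to be below plateau in both media and markedly lower in serum, roughly a third of the RPMI values and possibly less. It would look as though serum cells get less TCA carbon from glutamine even though the share is identical. To compare shares, we should label for hours, checking, say, 4, 8 and 12 hours for a plateau in both conditions, with enough medium or replenishment to keep the serum's 180 µM glutamine from running down.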